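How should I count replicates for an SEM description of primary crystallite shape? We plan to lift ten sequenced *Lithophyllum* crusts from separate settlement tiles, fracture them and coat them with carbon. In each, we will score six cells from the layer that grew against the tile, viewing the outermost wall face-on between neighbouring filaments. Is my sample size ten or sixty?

Plates can be mistaken for rods when seen on edge, but your face-on views rule that out.

Before counting, consider that all your observations come from one tissue. If that tissue disguises the trait, more cells merely repeat the mistake. In *Lithophyllum*, this can happen in the perithallus, where a plant with rhomboidal plates may look granular. Reports are mixed, so check that possibility whenever you rely on perithallial scores.

Your cells, however, grew directly on the substrate. They are primary hypothallus, the tissue in which plates are expected to be clearest, so the sampling can stand.

Your sample size is ten. Use the six cells to confirm each crust's shape, report how many crusts show it, and label the scores as hypothallial. Go ahead with the basal layer as planned.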